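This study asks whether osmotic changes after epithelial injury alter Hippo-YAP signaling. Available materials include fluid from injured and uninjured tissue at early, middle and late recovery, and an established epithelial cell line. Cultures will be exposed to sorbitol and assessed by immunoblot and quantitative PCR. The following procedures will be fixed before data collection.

Exposure will be matched to the tissue, because YAP's response reverses with intensity. Conventional sorbitol doses of 0.2 to 0.5 M activate LATS and increase inhibitory phosphorylation. Around 0.1 M, phosphorylation decreases and target genes are induced. A conventional dose could therefore yield the opposite conclusion from a physiological one.

1. We will measure fluid osmolality at each stage and subtract the uninjured value from the injured value. The difference in mOsm/kg sets the approximate sorbitol dose in mM. The benchmark is mouse colon early in repair after dextran sulfate sodium, where the rise corresponds to only about 100 mM.

2. For that dose, wells holding 2 mL will receive 222 µL of 1 M sorbitol prepared in medium, with the volume recalculated if our measurements differ. Controls will receive matching plain medium. Lysis will follow at 20 minutes.

3. The primary outcomes will be phospho-S127 and phospho-S381, each divided by total YAP and expressed relative to control. We will conclude that YAP is activated only if these decline and CTGF and CYR61 transcripts increase. Small effects will be addressed through replication, and the dose will not be escalated.

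4. A series of 0, 0.05, 0.1, 0.2 and 0.4 M will be run in one line at identical density and duration. The highest dose should increase phosphorylation and provides the contrast. Timing will be examined separately.

5. OXSR1 knockout is predicted to prevent both the decline and the transcript increase. NLK knockdown is predicted to leave the decline unchanged, although NLK can drive transient nuclear entry under severe stress.

Support for the mild response is thin, and results across laboratories are inconsistent. Step 4 will test whether it holds here and whether the crossover falls between 0.1 and 0.2 M as suspected. We will repeat that step before using primary cells, another solute or longer exposures.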